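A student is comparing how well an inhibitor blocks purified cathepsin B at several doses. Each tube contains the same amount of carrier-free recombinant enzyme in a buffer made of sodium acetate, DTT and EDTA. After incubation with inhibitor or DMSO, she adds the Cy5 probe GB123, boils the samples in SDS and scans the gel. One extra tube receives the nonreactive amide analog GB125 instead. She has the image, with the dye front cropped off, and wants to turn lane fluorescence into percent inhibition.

The calculation follows from the ways in which dye can end up in a lane.

First, active cathepsin reacts with the probe's acyloxymethylketone warhead and becomes covalently tagged. Call this signal C. With labeling time fixed and the reaction short of saturation, C is roughly proportional to the active enzyme present.

Second, the gel and scanner contribute a background, B. Free probe runs ahead of the enzyme and lies outside the measured region.

Third, dye can travel with a protein that never reacted with the warhead. Non-quenched Cy5 probes of this family label serum albumin in this way, and the signal survives SDS-PAGE. Calling that contribution A, the lane total is

F = C + A + B.

In serum-grown cells, A appears as a strong band near 66 kDa with both the active probe and the amide analog, although it is weak with the quenched probe GB119. Because an inhibitor leaves A behind, lane totals from such cells understate inhibition.

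These tubes, however, contain carrier-free enzyme, acetate, DTT and EDTA. Nothing supplies albumin, so A = 0 and F − B = C. The ordinary calculation is therefore correct, and it proceeds as follows.

1. Confirm that the scan is unsaturated and that the GB125 lane is blank, as it should be here.
2. Draw identical boxes over the lanes and integrate each to obtain F.
3. Measure B in an equal box over an empty lane.
4. Calculate the fraction of activity remaining as (F with inhibitor − B)/(F with DMSO − B).
5. Subtract that fraction from one and multiply by 100 to obtain percent inhibition.
6. Plot the result against dose, and report the incubation times alongside it.

The student needs neither an albumin correction nor a different probe.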